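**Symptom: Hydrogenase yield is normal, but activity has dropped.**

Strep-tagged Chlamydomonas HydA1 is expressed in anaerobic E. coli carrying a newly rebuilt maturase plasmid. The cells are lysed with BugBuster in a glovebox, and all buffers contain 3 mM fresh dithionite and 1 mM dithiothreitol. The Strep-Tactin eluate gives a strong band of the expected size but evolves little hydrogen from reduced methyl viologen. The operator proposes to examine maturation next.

**Assessment.** Go ahead with the maturation checks. Detergent extraction becomes a leading suspect when a multisubunit [FeFe]-hydrogenase of unknown tolerance purifies well but barely works. In that case, the first move is to sonicate fresh cells in buffer containing dithiothreitol, plus flavin mononucleotide for a flavin-containing complex.

This enzyme, however, is HydA1, a single-subunit hydrogenase that stays highly active after BugBuster lysis. Its reported tendency to lose activity without fresh dithionite is also covered by the buffer. Keep the existing extraction procedure.

**Action.**

1. Verify that the rebuilt plasmid carries intact hydE, hydF and hydG genes with the correct promoters.
2. Confirm that the cultures retain the plasmid and express the maturases.
3. Review the iron and cysteine supplements, and check that induction was anaerobic.
4. Grow cultures with the previous and rebuilt plasmids side by side, extract both with BugBuster, and compare hydrogen evolution per milligram.

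If the previous plasmid restores activity, repair or replace the new one. If both preparations are weak, examine the shared growth conditions and assay reagents.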